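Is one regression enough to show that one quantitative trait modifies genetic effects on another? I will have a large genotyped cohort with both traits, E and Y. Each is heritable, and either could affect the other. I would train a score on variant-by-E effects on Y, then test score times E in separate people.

No. If Y substantially modifies E's genetics, your product contains Y and gives false positives. Train an additive polygenic score for E, S_E, and fit Y ~ S_add + E + S_int + S_int×S_E + covariates, where S_add and S_int are Y's additive and interaction scores. Then swap the traits, rescan and retest, correcting for both tests. A single significant direction is a lead, as the other test could have missed something. Simulate both directions on your genotypes, and name a likely modifier only with roughly 5% false positives and useful power each way.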